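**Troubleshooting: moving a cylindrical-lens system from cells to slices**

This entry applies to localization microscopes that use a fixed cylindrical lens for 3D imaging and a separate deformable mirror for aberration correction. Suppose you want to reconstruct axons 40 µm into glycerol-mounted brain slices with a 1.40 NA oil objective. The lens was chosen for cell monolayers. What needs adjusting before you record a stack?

Keep the correction, and plan to add astigmatism with depth through the mirror. Simulate the point spread function at each depth, including your lens, and choose amplitudes that hold the width-difference curve constant. In glycerol-mounted rat cortex at 1.49 NA, fixed astigmatism loses z encoding despite correction, which prevents stitching.

Since your optics differ, try scanning tissue-embedded beads through known z steps, shallow and deep, with correction and your existing astigmatism. Allow for focal shift. If width difference changes clearly less per step at depth, apply the simulated amplitudes.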